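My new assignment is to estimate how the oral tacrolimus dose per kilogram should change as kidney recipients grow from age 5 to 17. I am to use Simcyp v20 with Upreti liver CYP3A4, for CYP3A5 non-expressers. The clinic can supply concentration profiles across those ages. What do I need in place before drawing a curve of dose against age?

These profiles come from drug crossing both gut and liver, so I need a maturation curve for each. Upreti's v20 default holds the gut at the adult level and overpredicts AUC in such patients about twofold, worst in the youngest, which would distort my dose curve. Copying Upreti into the gut removes most of that bias, with peaks still high and troughs a little low. Other labs' results are mixed, so I'll check both gut settings against the clinic's AUCs, peaks and troughs by age, liver unchanged. I'll build from Upreti in both organs.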